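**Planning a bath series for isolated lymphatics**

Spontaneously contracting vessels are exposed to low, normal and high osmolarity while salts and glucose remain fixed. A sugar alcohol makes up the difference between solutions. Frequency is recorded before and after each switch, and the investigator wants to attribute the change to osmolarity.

**If contractions are sluggish from the outset, check glucose.** Levels above roughly 20 mM can inhibit some lymphatics. Compare yours with about 5 mM before anything else, and adopt a non-suppressive concentration.

**If the control solution slows them, check the additive.** In rat diaphragm, sorbitol substitution removes up to about half the frequency at unchanged osmolarity. Its dose tracks osmolarity across the series, which baseline normalization cannot correct. Use mannitol, adding approximately 1 mM per mOsm needed above the measured base. For rat diaphragm, retain 16.5 mM glucose.

**If late readings wander, check total exposure.** Mannitol is dependable in that tissue for about 20 minutes, counting equilibration. Equilibrate in non-suppressive glucose-only solution, allow 5 minutes for the mannitol baseline, and follow one test solution minute by minute beside time-matched controls.

**If you use another tissue, establish its own limit.** These sugar alcohol effects may not transfer. Follow vessels in mannitol control and glucose-only solution at equal osmolarity for 20 minutes, and record experiments only for as long as they agree.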